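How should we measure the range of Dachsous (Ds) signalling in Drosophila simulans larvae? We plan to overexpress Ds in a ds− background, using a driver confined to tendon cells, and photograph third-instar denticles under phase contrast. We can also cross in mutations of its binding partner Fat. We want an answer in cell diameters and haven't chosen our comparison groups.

**Best answer:** Most people would worry about leaky expression in the responding cells, but your driver is confined to tendons.

Consider instead that you are adding a lot of protein to learn about just one of its activities. Leaving it out removes all its other effects as well. Biochemists meet this with the ligase HUWE1, whose reaction can depend on adding a ubiquitin carrier protein even when that protein cannot carry anything.

For you, a simple with-and-without comparison could make nonspecific changes look like a travelling signal, inflating the range. In D. melanogaster, rows two cells away shift weakly even in ft− larvae, where Ds has no partner to signal through. The reason is unknown, and in your species it is only a suspicion.

To check, raise ds− and ft− larvae, each with driver alone and with driver plus the same transgene. Each mutant needs its own baseline because their starting patterns may differ. Score at least five larvae per genotype blind, and subtract the ft− change from the ds− change, row by row. Take as your range the farthest distance with a remaining shift toward the source, provided the intervening cells respond too.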